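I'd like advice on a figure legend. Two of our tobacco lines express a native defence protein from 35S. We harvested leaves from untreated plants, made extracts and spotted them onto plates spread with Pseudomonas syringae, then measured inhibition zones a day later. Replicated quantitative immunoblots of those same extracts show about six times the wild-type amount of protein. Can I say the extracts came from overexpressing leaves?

Yes, you can. Healthy-leaf measurements become unreliable when the phenotype comes from infected leaves, where 35S output may drop, persist or climb and the native gene may be induced. That behaviour varies between labs for unknown reasons, so it needs checking in any infiltration experiment.

Your bacteria met only extracts on a plate, so no infection could have altered expression. The blots already describe the material you tested. Report the sixfold figure, and compare inhibition zones with wild-type extract and buffer controls as usual.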